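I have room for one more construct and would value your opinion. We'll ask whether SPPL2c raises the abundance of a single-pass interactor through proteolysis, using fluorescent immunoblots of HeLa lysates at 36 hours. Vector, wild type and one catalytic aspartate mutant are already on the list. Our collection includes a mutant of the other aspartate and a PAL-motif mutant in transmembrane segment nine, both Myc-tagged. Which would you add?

Ask which addition could disagree with the mutant you already have. An alteration aimed at one function often takes out another that uses the same structure. The first then seems responsible for everything, and a second alteration with the same side effect merely repeats the error.

Antibody mappers meet this when they fill a gap in HIV's sugar coat to identify antibodies against the gap. One such sugar also blocks antibodies to a neighboring site, and it takes changes at other positions to tell the groups apart.

In SPPL2c, the overlap is between cleaving substrates and sheltering an uncleaved partner, both of which can require the two aspartates. A pair of aspartate mutants could thus give you a reproducible case for proteolysis when the increase comes entirely from binding.

Take the PAL mutant, which stops cleavage with both aspartates in place. Confirm normal expression and localization, and no cutting of a known substrate. Use part of each lysate for co-immunoprecipitation, corrected for the target recovered, because PAL mutation is known to spare protection for only one partner and might disturb yours.

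If the PAL mutant keeps the increase while the aspartate mutant loses increase and binding, favor protection. If both lose the increase but still bind, favor proteolysis. If both lose the increase and the binding, report the mechanism as unresolved.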